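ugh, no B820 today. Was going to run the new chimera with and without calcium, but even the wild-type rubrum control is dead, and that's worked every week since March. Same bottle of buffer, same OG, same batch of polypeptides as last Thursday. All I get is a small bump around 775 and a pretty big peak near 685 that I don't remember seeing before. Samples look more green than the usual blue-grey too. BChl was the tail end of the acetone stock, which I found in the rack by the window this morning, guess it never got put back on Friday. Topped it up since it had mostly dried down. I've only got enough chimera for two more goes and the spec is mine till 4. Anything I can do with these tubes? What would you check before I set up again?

Your BChl has almost certainly oxidised after a weekend of light and air. The green colour and 685 nm peak fit its chlorin product, 3-acetyl chlorophyll a, and the 775 bump is what little BChl survives. Confirm by diluting some stock into acetone and scanning 350 to 900 nm. Good BChl has a strong band near 770 nm and very little around 680.

The oxidation is irreversible, but the polypeptides may be fine. Get an unexposed aliquot or fresh solid, scan it, and try rescuing the wild-type tube with the usual amount in minimal acetone. If B820 appears, do the same with the chimera tubes, keeping them dark and cold meanwhile. Treat any calcium effect in those as preliminary, since the old pigment may interfere.

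Before spending more chimera, set up a fresh wild-type control with the new pigment. If that works, run one pair with and without calcium before 4. If you get a clean 777 peak without B820, check the OG dilution and acetone carryover, then try another polypeptide aliquot.

If there's no good BChl to hand, save the chimera and borrow some or extract and purify more from rubrum cells. Store the next batch as dried single-use aliquots under argon or nitrogen, in foil at −20 °C or below.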